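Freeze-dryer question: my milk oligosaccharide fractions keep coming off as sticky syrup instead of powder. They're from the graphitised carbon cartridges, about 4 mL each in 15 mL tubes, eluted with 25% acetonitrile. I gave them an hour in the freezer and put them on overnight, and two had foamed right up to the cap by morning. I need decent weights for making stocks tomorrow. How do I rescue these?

Your fractions almost certainly never froze completely, and the sugars should be fine. At 25% acetonitrile, an ordinary freezer leaves liquid that boils and foams under vacuum. Remove the solvent and dry them again tonight.

1. Dissolve each syrup in 1 mL of water, rinsing down the walls and the caps of the two that foamed. If any escaped, flag those and their neighbours for loss or cross-contamination.
2. Remove residual acetonitrile with 20 to 30 minutes in a centrifugal evaporator or under nitrogen. Keep them below 30 °C, especially if the eluent contained TFA, which can strip sialic acid.
3. Transfer to preweighed tubes and make up to 1 to 2 mL with water.
4. Freeze at a slant in liquid nitrogen or dry ice and ethanol, or for two hours at −80 °C.
5. Load immediately with pierced caps and dry overnight at about 0.1 mbar or lower. Check that they are still frozen after 30 minutes.
6. Cap promptly, let them reach room temperature in a desiccator, and weigh quickly, because they are hygroscopic.

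If they melt again, run a tube of frozen water. If that melts too, check the vacuum and condenser. Otherwise, suspect salts and desalt again.

For anything still sticky or under about 2 mg, make the stock anyway and measure its concentration by quantitative NMR. Next time, evaporate the eluates to half volume before freezing.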